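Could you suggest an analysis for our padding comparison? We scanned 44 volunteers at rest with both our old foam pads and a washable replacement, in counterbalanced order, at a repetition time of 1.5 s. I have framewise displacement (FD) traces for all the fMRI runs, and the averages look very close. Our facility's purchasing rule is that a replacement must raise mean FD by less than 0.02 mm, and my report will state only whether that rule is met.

Mean FD is the right measure here. It falls short when similar averages are used to dismiss motion as an explanation for a connectivity effect, because spikiness and timing can still differ. Your claim concerns average displacement itself, so you need no further motion features.

For each volunteer, subtract mean FD with foam from mean FD with the replacement. Compute the one-sided 95% upper confidence limit as the average difference plus 1.68 × SD/√44, where SD is the standard deviation of the differences. If it falls below 0.02 mm, report that the rule is met.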